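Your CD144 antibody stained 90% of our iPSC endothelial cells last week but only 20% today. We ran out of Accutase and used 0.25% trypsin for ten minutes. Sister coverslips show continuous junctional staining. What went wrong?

The trypsin almost certainly cleaved the epitope. CD144 (VE-cadherin) has a protease-sensitive extracellular domain, and ten minutes in 0.25% trypsin can remove most of it, especially with EDTA present. The continuous junctional staining on your sister coverslips shows that the cells are still endothelial.

For the next run, go back to Accutase for about 3 to 5 minutes at 37°C, stopping as soon as the cells lift. Until it arrives, use 2 to 5 mM EDTA in calcium- and magnesium-free PBS for 10 to 15 minutes, then pipette gently and strain out clumps. Brief TrypLE treatment can also work, but test it first. If you must use trypsin, try 0.05% for 1 to 2 minutes and quench immediately, accepting that you may still lose some signal.

To confirm, harvest one well gently and another with today's method, then stain both with the same antibody vial and a viability dye. Include CD31 if you can, although trypsin can reduce that too. If CD144 stays low after gentle harvesting, try a calcium-containing staining buffer, since some epitopes depend on calcium, and check the antibody and cytometer settings on HUVECs.

Don't record today's 20% as your purity. Any leftover live cells can be replated and should restore surface CD144 in about a day.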